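Can you tell how common dengue is at a hospital without confirming a single diagnosis? Some algorithms try, by treating the blood profiles of infected and uninfected patients as unchanged from another site. They can overshoot considerably, probably because prevalence is the only thing they allow to explain a difference.

Any estimate can become a dumping ground for variation that its model forbids elsewhere.

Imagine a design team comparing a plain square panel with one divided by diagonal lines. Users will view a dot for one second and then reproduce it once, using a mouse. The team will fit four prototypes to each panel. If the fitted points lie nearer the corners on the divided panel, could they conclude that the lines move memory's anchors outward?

Position is their equivalent of prevalence, because the number of anchors cannot change. If the lines create new attractors, the fit must describe that by moving or reweighting its four. The team could announce migration while missing multiplication.

Prototype fits can get both number and location wrong, and arriving at the corners does nothing to validate four. For each panel, the team should launch about 500 random dots and relay every reproduction to a fresh viewer, for around 20 rounds or until the pattern holds steady. They should compare entire densities, anticipating graded concentrations near edges and vertices. Counts depend on exposure and smoothing, so both should be matched and reported, with kernels near 0.025 of panel width, varied to see which peaks last.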